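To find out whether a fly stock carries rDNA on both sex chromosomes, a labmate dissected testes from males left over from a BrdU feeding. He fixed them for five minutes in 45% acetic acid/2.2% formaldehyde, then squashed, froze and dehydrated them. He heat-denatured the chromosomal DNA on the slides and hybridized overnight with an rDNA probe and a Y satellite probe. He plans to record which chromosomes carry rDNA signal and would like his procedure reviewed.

His preparation is suitable, and he can score it as planned. Strongly acidic fixation causes trouble in chromosome orientation FISH, where DNA must become single-stranded only through removal of the BrdU-containing strand. There, acid damage can yield signal without BrdU, so 13% acetic acid/4% formaldehyde is used.

This experiment, however, used heat to expose both strands deliberately. Detection does not depend on the BrdU, and no conclusion rests on which sister binds a probe. He should keep the 45% fixative, identify the X and Y in well-spread cells, and record the rDNA signal on each.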